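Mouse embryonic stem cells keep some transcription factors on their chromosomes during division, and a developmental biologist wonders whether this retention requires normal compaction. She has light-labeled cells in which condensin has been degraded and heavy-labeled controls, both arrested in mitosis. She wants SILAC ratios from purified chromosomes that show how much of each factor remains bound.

A bound factor's signal is proportional to its abundance per unit DNA times the DNA recovered. Its depleted/control ratio is therefore R = true change × DNA ratio. Mixing equal cell numbers leaves that last term uncontrolled, and apparently fragile condensin-depleted chromosomes may halve it. Histone scaling alone may fail, possibly because contaminants escape the loss.

So make the DNA ratio one physically. Isolate each population separately, measure DNA concentration c with PicoGreen, and combine volumes m/c to give equal masses m. Once core histone ratios are near one, report log2(R_factor/R_H4).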